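Ampicillin testing is used to uncover hidden membrane defects in mycobacteria lacking the ESX-5 secretion system. In slow-growing species, only leaky cells survive that loss, so isolating mutants selects for additional faults that nobody intended.

Prompt plating protects counts of yeast marked by a jump of the mobile element Ty1. With further doublings the marked fraction shrinks, probably because unmarked cells carry less of a burden and divide faster.

Both precautions recognise that growth changes who is present.

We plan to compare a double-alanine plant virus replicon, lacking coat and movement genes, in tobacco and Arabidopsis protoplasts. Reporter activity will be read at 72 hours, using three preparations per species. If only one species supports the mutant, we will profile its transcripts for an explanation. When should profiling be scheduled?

Replication could dilute out the mutant, as with the yeast, or favour a second change that bypasses it, as with the bacteria. Either would exaggerate tolerance and waste the profiling. Here both escapes would be readable in the RNA.

In alphavirus replicons, wildtype can outgrow a double-alanine mutant in 48 to 72 hours in only one host, hiding a shared requirement. Treat that as a possibility in protoplasts, and schedule accordingly:

1. Retain input, and harvest RNA at 24, 48 and 72 hours.
2. Remove DNA and inspect RT-PCR sequence traces from the permissive species for rising wildtype peaks.
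3. If the alanines persist, sequence the remaining replicon.
4. Book profiling only after confirming stable sequence and wildtype-like early kinetics.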